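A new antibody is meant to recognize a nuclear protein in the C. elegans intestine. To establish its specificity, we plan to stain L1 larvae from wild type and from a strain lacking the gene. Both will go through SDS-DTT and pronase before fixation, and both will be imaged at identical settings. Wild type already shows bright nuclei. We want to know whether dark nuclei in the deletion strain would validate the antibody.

Roughly, signal above background is S = A × P, where A is the material the antibody can bind and P is the accessible fraction. Therefore:

S(deletion)/S(wild type) = [A(deletion)/A(wild type)] × [P(deletion)/P(wild type)].

Darkness demonstrates specificity only if the last factor is near one. Even a nonspecific antibody leaves sealed larvae dark.

Equal pronase times would secure that factor if strains opened equally fast. Yet strains without reported cuticle defects can need anywhere from 7 to 30 minutes, and occasionally even 30 fails. Nor can we simply digest everything longer, because fast strains fall apart. To bring P close to equal, we must let time vary.

It follows that each tube needs its own readout. During digestion and needle passage, view 1–2 µL under a dissecting microscope every few minutes. When fragments and single cells start increasing, add 900 µL of L-15 containing fetal bovine serum, then wash and fix. Dark larvae from a tube still intact at 30 minutes validate nothing.

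This endpoint's effect on staining has not been systematically tested, so verify access by co-staining with an established antibody against another nuclear protein.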